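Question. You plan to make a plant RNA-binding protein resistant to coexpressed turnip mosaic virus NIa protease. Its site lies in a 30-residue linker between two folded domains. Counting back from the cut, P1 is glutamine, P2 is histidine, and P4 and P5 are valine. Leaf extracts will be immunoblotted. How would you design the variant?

Model answer. The task demands complete inactivity from a modest alteration, which may leave enough behind to react. Dephosphorylated DNA ends, for instance, probably still capture sequencing adapters through their other strand, spoiling runs when ends are plentiful.

Here, a partly cleavable variant could make effects of cutting appear independent of it. The obvious change, P1 to alanine, can fail in just this way. The alanine probably becomes P1′, the residue after a new cut one position upstream, while the P5 valine supplies the favoured P4.

I would therefore make both P2 and P1 alanine, removing the histidine that would serve as P1 for the shifted cut, then slide the cut up to two residues each way, checking that no additional register pairs a P4 valine with a small P1′. Because support comes from a single protein, I would tag both ends and confirm that active protease produces no fragments.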